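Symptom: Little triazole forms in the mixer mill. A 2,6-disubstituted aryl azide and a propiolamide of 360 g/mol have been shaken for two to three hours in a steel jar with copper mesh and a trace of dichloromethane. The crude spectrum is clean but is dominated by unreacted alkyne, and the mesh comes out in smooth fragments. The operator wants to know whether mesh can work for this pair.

Remedy: Add one equivalent of sodium ascorbate and allow 6–8 h before judging the mesh. A reductant seems pointless, since copper metal must be oxidized to reach Cu(I). Nevertheless, it can raise the early yield about threefold with hindered partners, and product can keep accumulating for hours. It may release Cu(I) from surface oxides and keep it reduced, although this is unproven.

1. Confirm that the azide tolerates heat and impact. Remove any residual sodium azide, which forms explosive products with copper or dichloromethane.
2. Rinse the mesh with 1 M HCl, water and acetone. Dry it and cut 5 mm squares.
3. Charge a 1.5 mL steel jar with five 3 mm balls, 0.025 mmol alkyne (9 mg), 1.5 equivalents of azide, 5 mg sodium ascorbate and mesh at eight times the alkyne's mass (72 mg).
4. Add 0.23 µL dichloromethane per milligram of solids, counting the mesh. Strictly neat milling needs its own test.
5. Mill at 30 Hz beside a control lacking ascorbate. Determine conversion by NMR against an internal standard at 3, 6 and 8 h, and carry on while it climbs.
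6. Inspect the copper. Etching is a qualitative sign of activation, whereas breakage alone is not.
7. Rinse out with dichloromethane, wash with 1 M HCl, water and brine, and chromatograph.

If you also try a copper salt, compare it with mesh at equal milling times. A better yield from a longer run does not establish a faster catalyst.

Limits: This advice rests on very few substrates at milligram scale, so let your control show how much it helps. The copper loading is not optimized. Less hindered partners or copper jars may need neither the additive nor the extra hours. Scale up gradually in a larger, shielded jar, repeating the time course.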